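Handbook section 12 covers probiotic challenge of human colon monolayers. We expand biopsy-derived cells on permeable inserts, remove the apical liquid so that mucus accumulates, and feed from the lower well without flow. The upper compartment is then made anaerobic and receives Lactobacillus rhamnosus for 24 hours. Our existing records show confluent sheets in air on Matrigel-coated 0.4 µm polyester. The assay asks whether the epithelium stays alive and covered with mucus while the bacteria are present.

Use 8 µm polyester with a dried collagen film for this assay. Sheets on our usual inserts can look healthy in air, develop holes under anaerobic gas, and largely disappear with bacteria. Never omit the film, because cells will not reach confluence on large pores alone.

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes to activate it.
2. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. This anchors the collagen.
3. Prepare 1 mg/mL rat-tail collagen I in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid. Neutralization permits gelling.
4. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold for 30 minutes at 37 °C.
5. Unmold and dry at 40 °C for at least 5 hours, leaving a roughly 5 µm film. Rinse three times with water to remove salts.
6. Mount with medical double-sided tape on an oxygen-impermeable insert to limit oxygen entry. Disinfect with 70% ethanol, dry, and rinse with PBS.
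7. Coat with 500 µL of 1% Matrigel for at least 30 minutes at 37 °C for attachment.
8. Culture for six days submerged and four in air. Whenever the surface is drained, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a. Withdrawing growth factors costs viability.
9. Plug the top inside the anaerobic chamber and return to a normal incubator. Verify oxygen below 1% within about 18 hours.
10. Image the entire membrane after coculture, because nuclear death stains miss lost cells. Measure mucus with 1 µm beads at center and edge, since it thins centrally.

The method has little validation across donors, and death rises on the second coculture day. Pilot each donor through the full challenge beside standard inserts. Include bacteria-free composites, since the support raises baseline IL-8.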